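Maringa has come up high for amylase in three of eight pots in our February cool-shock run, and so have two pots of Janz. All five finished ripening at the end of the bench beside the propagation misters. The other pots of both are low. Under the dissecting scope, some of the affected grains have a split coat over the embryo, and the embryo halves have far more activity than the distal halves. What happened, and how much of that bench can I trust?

Those five pots almost certainly began sprouting after mist drifted onto the ripening heads. A split coat over the embryo and activity concentrated at that end both indicate early germination, whereas LMA gives broadly similar activity in the two halves of a sound-looking grain. The low pots elsewhere give you no reason to doubt your seed or assay.

You can probably keep most of the bench. Low results stand, provided your positive controls responded, because wetting would push amylase up. High results within reach of the mist can't be scored as LMA without further checks. I'd sort them out this way:

1. Find the wet zone. Put water-sensitive paper or dry paper towel at head height along the bench and run the misters with the usual fans and vents going. Map your results against it, allowing a margin of a pot or two.
2. Record the five pots as sprouted and set aside the other highs in that zone. If Maringa and Janz set your threshold, recalculate it using only pots from the dry area and rescore, since an inflated cut-off lets susceptible lines pass.
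3. Inspect and halve about 10 to 20 grains from each high pot in or near the zone, plus a few highs from the far end. If the dry-area highs have intact coats and activity in both halves, accept them. If they also show sprouting, check every high on the bench.
4. Score affected lines from their dry replicates, and repeat any left with too few. Sprouting can hide real LMA in the same pot, so those lines are unresolved. Rerunning whole-grain extracts won't help, as both processes produce high-pI amylase.

For the next run, move or screen off the misters, water at the base and harvest promptly at ripeness. Spread each line's replicates along the bench, so that one damp corner can't cost you a whole entry.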